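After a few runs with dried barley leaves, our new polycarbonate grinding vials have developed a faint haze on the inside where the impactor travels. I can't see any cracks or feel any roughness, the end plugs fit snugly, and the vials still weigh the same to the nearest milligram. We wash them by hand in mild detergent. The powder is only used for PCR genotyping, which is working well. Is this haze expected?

Yes, that's normal wear. The impactor and the silica in barley leaves lightly scuff the polycarbonate, and with no cracks, snug plugs and good PCR results, you can keep using the vials.

Carry on with mild detergent, rinse well and dry them fully before chilling. Avoid acetone, alcohol soaks, strongly alkaline cleaners and autoclaving, all of which can encourage cracking. If you need to remove DNA between samples, a brief soak of the plastic tube in freshly diluted 10% household bleach, followed by thorough rinsing, will do it.

Hold each vial up to the light before use, and retire it if you see a crack, a web of fine lines or a chip, especially near the ends, or if a plug becomes loose.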